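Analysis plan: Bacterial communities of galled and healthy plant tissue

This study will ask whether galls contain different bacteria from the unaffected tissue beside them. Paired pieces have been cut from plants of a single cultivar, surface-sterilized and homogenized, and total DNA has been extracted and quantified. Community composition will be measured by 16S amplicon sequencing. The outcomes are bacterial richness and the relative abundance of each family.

Because universal primers would chiefly recover host organelles, a sequenced pilot will precede the main run. It will combine chloroplast-discriminating V5–V7 primers with size selection against the mitochondrial amplicon. Performance is inconsistent between laboratories, and host reads may almost disappear or still exceed 90%.

If they are scarce, this protocol will stand. Otherwise, the first PCR will include host-matched, 3′ C3-spacer blocking oligos against the rRNA genes of each organelle detected. Roughly twentyfold enrichment is possible in galls, although host reads will probably still predominate. Paired blocked and unblocked libraries will verify the gain and screen for lost taxa.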